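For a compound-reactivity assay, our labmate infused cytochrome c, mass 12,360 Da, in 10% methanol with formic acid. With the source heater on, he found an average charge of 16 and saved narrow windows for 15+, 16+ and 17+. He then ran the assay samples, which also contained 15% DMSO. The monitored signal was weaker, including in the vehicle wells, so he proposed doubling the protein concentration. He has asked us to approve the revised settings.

He should look outside those windows before adding protein. They were chosen without DMSO, and 15% can pull the envelope down by two or three charges. Unfolding in acid does not prevent this, and DMSO's slow evaporation is no assurance of higher charge. The lost signal may simply be in lower charge states that he never recorded.

Multiplying 16 by 0.85–0.9 predicts an average near 14. Other instruments have given mixed results, so he needs to test that prediction by infusing a vehicle sample with the assay's source settings and a wide scan.

He should calculate Σ(zI)/ΣI from the intensity I at each charge z to see whether the average moved, then keep whichever three consecutive states add up to the most signal. If these are 13+, 14+ and 15+, m/z = M/z + 1.007 gives 951.8, 883.9 and 825.0. The heme stays in M because it is covalently attached.

After flushing, he should repeat the DMSO-free infusion to check for carryover. More protein is warranted only if the signal is still inadequate in the newly chosen windows.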